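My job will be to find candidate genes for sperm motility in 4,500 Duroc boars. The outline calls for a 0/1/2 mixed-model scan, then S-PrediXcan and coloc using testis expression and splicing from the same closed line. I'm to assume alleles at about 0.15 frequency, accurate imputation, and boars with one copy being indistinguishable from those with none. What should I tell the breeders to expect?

Breed mixture would be most people's first fear, but these animals all belong to one closed line.

I keep returning to the fact that the analysis assumes a ramp while the biology describes a cliff. A ramp fitted to a cliff comes out shallow, especially when few observations lie beyond the edge.

Here about 100 boars would be homozygous and affected, against some 1,150 normal heterozygotes. The fraction of chi-square surviving additive coding is about 2q/(1+q), or 0.26. That arithmetic holds in any species. As outlined, then, I expect weak peaks and few genes, and the breeders might decide there's little to select against.

My instinct is that dosage-trained models oblige me to supply dosage-based statistics. But an allele can change a transcript additively and motility recessively, so the two signals can still mark the same haplotype. Feeding recessive statistics to S-PrediXcan and coloc is workable in cattle. Support is limited to one breed, so I can't promise extra genes in pigs.

I'll add 1/0/0 and 0/0/1 scans, keep whichever has the smaller P value per variant, and change the sign for 1/0/0. If I'm right, the recessive peaks should be taller, and where they are, those statistics go unthresholded into both tools. I'll size windows to this line's linkage disequilibrium, check off-peak inflation, and keep significant genes only with PP.H4 above 0.8. Then I'll condition on the best colocalized variant, which should remove the peak.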